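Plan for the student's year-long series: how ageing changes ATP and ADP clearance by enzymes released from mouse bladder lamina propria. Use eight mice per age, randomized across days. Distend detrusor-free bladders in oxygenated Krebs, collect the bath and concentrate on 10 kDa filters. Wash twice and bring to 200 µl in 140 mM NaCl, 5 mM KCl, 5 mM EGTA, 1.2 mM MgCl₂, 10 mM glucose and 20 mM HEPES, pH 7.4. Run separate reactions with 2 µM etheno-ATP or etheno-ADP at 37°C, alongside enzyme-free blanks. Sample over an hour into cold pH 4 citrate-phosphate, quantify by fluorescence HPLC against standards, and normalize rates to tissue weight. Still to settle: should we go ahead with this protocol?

The HPLC will report loss of etheno-nucleotide through whichever enzymes remain active in the final buffer. Spontaneous hydrolysis could give the same loss, but the blanks cover that. Chromatography separates substrate from its fluorescent products, and the filter washes remove most endogenous nucleotides while retaining enzymes far larger than 10 kDa. Cold acidic citrate should largely stop the reaction, and fluorescence at detection depends mainly on the mobile phase, so the quench does not worry me.

I pause at 5 mM EGTA with no added calcium. Would it stop everything? Probably not, because EGTA binds magnesium weakly, leaving roughly 1 mM free, and NTPDases can use magnesium in place of calcium. The student should therefore see convincing decay curves.

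But the bath contains an undefined enzyme mixture. ENPP enzymes and alkaline phosphatase can also contribute to nucleotide breakdown, and both need zinc, which EGTA binds very tightly. Washing and then incubating for an hour at 37°C risks stripping that metal, while any strictly calcium-dependent activity would be silenced. If NTPDases dominate at every age, the distortion may be small. However, that balance is something ageing could change. An age-related rise in a zinc enzyme could look just like no age effect, and neither enzyme-free blanks nor normalization to tissue weight would reveal the loss. The buffer suits a question about magnesium-supported, EGTA-resistant activity, which is narrower than the stated aim.

I would go ahead after one change: replace the EGTA with physiological calcium, roughly 1.2 to 2 mM CaCl₂, in the wash and reaction buffers, including the blanks. This should happen before the first cohort, since adding calcium later would not restore stripped zinc. I am fairly sure the present buffer risks undercounting some enzymes, though unsure how much of the total clearance they provide.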